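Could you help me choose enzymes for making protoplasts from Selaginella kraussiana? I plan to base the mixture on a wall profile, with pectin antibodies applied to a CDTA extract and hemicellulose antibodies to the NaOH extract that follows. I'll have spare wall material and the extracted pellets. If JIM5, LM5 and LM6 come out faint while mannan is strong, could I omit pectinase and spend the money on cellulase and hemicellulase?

Probe both extracts with your whole panel before dropping pectinase. In Selaginella moellendorffii, and less certainly a second spikemoss, pectin signals can lie mainly in NaOH. Your plant may behave likewise, so faint CDTA spots could lead you to omit an enzyme you need.

Extract 10 mg of alcohol-insoluble residue in 50 mM CDTA, pH 7.5, and follow with 4 M NaOH containing 0.1% v/v NaBH4. Read unsaturated spots on an equal starting-mass basis. Keep JIM5 on the alkali extract, since it can still bind after ester removal, and try LM19 there too. If only LM19 binds, rely on it for that fraction.

Next, measure galacturonic acid in your spare wall material, both extracts and the pellets. Spikemoss walls can hold on to most of their pectic sugars through both solvents, so even two faint extracts would not show that pectin is scarce.

These measurements tell you which substrates are present, while protoplast yield needs its own check. Keep pectinase on the order, and omit it only if small digests work as well without it.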